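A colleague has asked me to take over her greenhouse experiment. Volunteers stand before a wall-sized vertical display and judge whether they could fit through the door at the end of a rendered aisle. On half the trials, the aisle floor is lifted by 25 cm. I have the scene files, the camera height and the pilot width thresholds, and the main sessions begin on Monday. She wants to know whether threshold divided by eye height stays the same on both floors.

Perceived eye level can sit far from the vanishing point and drift upward with a lifted floor, so simply subtracting 25 cm could make good scaling look poor. After the judgments, I'll have everyone, standing as before, set a line to eye level eight times per scene. Their eye height is H = hD/d, with h the screen distance from that scene's door base to their mean setting, D the simulated door distance and d the screen distance. Subjective scaling is still unproven, so I'll compare both threshold/H and the geometric ratio across floors.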